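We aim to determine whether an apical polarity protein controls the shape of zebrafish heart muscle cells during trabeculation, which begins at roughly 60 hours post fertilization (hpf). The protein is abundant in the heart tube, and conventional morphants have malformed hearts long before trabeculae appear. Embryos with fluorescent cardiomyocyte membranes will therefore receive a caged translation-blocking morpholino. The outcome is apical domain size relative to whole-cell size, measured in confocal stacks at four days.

The provisional irradiation time is 38 hpf, obtained by allowing 22 hours before trabeculation starts. We will not rely on an exposure a few hours ahead of the event. The heart already holds a stock of the protein, and the delay between releasing a morpholino and exhausting such a stock can approach a day. A late exposure would thus bias the estimated effect toward zero. Although the heart is still looping at 38 hpf, we expect remaining protein to support it for a time.

The 22-hour allowance is borrowed from sparse evidence on retinal polarity proteins and may not fit the heart. We will first irradiate groups at 32, 38, 44 and 50 hpf. The latest time that gives a robust change in cell shape while preserving looping and chamber formation will be used for the main experiment.

Injected, unirradiated siblings will be followed to the endpoint as a check on leakage. Counts of differentiated cardiomyocytes will accompany all shape measurements. A null result will be classed as inconclusive unless staining confirms depletion at 60 hpf.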